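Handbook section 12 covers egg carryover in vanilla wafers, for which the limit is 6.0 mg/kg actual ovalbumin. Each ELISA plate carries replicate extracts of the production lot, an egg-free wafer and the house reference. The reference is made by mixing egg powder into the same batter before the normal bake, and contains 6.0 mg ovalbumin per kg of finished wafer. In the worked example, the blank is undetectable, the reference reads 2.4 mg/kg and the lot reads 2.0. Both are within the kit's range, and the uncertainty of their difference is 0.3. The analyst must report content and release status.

The usual calculation divides the lot's reading by the recovery of one reference. Its weakness is that recovery from baked food can fall as concentration falls, so a reference near 100 mg/kg can make a trace sample appear to contain about half what it does. Here the reference contains 6.0 mg/kg, exactly the limit, and the lot reads close to it. Recovery has been measured where it is needed, so use the usual calculation.

1. Confirm the reference's assigned value from its preparation record. It should be ovalbumin added divided by finished wafer mass, because water lost in the oven raises the concentration.

2. Extract the lot, reference and blank together, several times each. This gives them the same handling and shows the scatter between extractions.

3. Check the blank and the kit's range. An undetectable blank shows that the wafer itself contributes no appreciable signal, and in-range readings can be quantified. Both conditions are met in the example.

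4. Divide the mean reference reading by its true content. Here 2.4/6.0 gives 40%. A low figure is credible for a trace of baked egg, and the correction exists to account for it.

5. Divide the lot's mean reading by that recovery. Here 2.0/0.40 gives about 5.0 mg/kg. The two materials are so close in level that a change in recovery between them should have little effect.

6. Compare the readings directly, since the reference shows how a wafer at the limit reads. Release requires the lot to be lower by more than the uncertainty. The gap is 0.4 against an uncertainty of 0.3, so this lot passes.

7. Record about 5.0 mg/kg, the recovery used and the reference level, and release the lot. Recording the level lets a reviewer see that the factor suited the sample.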